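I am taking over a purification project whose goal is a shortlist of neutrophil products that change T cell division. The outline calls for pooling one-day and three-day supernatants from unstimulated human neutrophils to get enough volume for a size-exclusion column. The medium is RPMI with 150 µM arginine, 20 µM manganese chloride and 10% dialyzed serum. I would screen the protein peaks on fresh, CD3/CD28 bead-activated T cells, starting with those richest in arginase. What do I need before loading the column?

Pooling would mix opposite effects. One-day supernatant boosts these T cells even with substantial arginase in it, while three-day supernatant stops them dividing because its arginine has been depleted. Stimulation persists underneath that suppression, and at 72 hours it lies below 3 kDa. Screening only protein peaks would miss it.

Before using the column, I will make separate 24-hour and 72-hour batches at 2.5 million neutrophils/ml, each with and without 1 mM nor-NOHA from the beginning to block arginase. I will test proliferation in all four against cell-free media with and without the drug. Another culture, given 500 to 1,000 µM arginine at the start, will confirm that the suppression is arginine loss.

I cannot assume that the early and late boosts share a molecule, so the harvests stay apart. The inhibitor-only medium needs its own column run, since the drug may elute among the small compounds.

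I will load the inhibited 72-hour batch first, keep its low-molecular-weight fractions, and shortlist those that outperform their matched blanks at equal arginine.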